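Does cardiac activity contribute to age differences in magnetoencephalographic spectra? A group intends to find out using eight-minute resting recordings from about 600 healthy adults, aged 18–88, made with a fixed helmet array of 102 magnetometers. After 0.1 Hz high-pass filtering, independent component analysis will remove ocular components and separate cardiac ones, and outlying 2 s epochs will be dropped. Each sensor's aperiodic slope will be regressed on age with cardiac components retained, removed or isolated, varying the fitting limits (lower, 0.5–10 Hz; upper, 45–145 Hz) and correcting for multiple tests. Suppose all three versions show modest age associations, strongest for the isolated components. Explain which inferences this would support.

Let's start with sizes. Resting brain fields are roughly 0.1–1 pT, and the heart's field at the helmet can reach the same order, so magnetometers see both. Eight minutes gives us about 500 beats, ample for separating the main cardiac components. With 600 people, a correlation has a standard error near 0.04, so modest associations of 0.2–0.3 are well resolved.

Could older people simply move more? Shifting 2 mm at 50 mm from a source changes its field by roughly 10%, but mostly rescales the spectrum, leaving its slope alone. Movement artefacts lie mainly below a few hertz, and we drop the worst epochs. Even doubling power at the bottom of a two-decade fit changes the exponent by only about 0.1. That could matter for fits starting at 0.5 Hz, but hardly for those starting at 10 Hz, and ordinary fidgeting is unlikely to concentrate an age effect in heartbeat-locked components.

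Next, we run out of signal at the top. Sensor noise is roughly 3 fT/√Hz, while brain activity falls from tens or hundreds at low frequencies towards that floor near 100 Hz. Weaker signals can therefore look flatter. Our varied upper limits address this, since an effect surviving at 45 Hz is unlikely to come from the floor.

Finally, separation is imperfect, and slopes don't add. Isolated components can correlate strongly with age while supplying little of a sensor's power, and cleaned data can retain cardiac residue.

We could therefore conclude that the cardiac signal recorded by MEG varies with age and probably contributes to age differences in uncleaned slopes, which cannot be assumed purely cortical. The paired change in the age coefficient after removal measures that contribution. The remaining association is compatible with neural ageing without proving it. The ranking does not show that the heart explains most of the effect, or that it drives brain ageing.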